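Analysts ordinarily take a pure standard to be their most trustworthy sample. With an acidic peptide, however, part of the standard can lodge in the chromatograph and appear one injection late. Samples containing protamine suffer less, perhaps because the two pair up, so the calibration can mislead.

Biologists loading RNA into vesicles place similar trust in the beads that anchor them. Those beads adsorb RNA, which is then counted as cargo. Both methods overlook storage by the apparatus, which raises the raw signal when the support is assayed and lowers it when the outflow is assayed.

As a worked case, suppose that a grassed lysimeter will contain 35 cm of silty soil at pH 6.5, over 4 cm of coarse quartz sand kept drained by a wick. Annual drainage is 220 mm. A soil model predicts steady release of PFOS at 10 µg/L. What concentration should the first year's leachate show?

Between soil and collector lies a clean, porous component that the model ignores, and such components tend to fill before they transmit. Like the chromatograph, the bed delivers late. Like the beads, it holds material that will be assigned to the wrong compartment. Expect well below 10 µg/L for much of the year, even if the model is correct.

In this system the storage is at air-water interfaces. The drainage needed for breakthrough is D = L(θ + KA). With thickness L of 4 cm, water content θ near 0.07, interfacial partition coefficient K of 0.15 cm and interfacial area A of 43 cm⁻¹, D is about 260 mm, or 65 mm per centimetre. Although uncertain severalfold, this far exceeds a sensible allowance of 22 mm. Omit the sand, check the remaining assembly with PFOS and a conservative tracer under unsaturated flow, and finally extract everything beneath the soil for the mass balance.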